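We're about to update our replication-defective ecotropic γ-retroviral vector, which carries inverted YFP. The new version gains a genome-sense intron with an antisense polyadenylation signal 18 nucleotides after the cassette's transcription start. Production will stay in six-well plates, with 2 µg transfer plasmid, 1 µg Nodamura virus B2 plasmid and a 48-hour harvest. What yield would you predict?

Your recipe carries a workaround over into a design that fixes the underlying defect. Workarounds are trades, and a trade can turn bad when its benefit disappears.

B2 has been offsetting the double-stranded RNA made by opposing transcripts. The new intron keeps that RNA from forming, and in this setting B2 tends to reduce titer, perhaps because it binds the genome and impedes packaging. I predict less than the new vector could give, so you'd underrate the redesign. The evidence is too thin to say by how much.

Take out the B2 and expect about one to a few million transducing units per mL. To measure the penalty, run three or more pairs of preparations with 1 µg of either B2 or empty plasmid. If both sets are poor, suspect backbone splice sites competing with the intron, and choose a backbone with none flanking the packaging signal.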